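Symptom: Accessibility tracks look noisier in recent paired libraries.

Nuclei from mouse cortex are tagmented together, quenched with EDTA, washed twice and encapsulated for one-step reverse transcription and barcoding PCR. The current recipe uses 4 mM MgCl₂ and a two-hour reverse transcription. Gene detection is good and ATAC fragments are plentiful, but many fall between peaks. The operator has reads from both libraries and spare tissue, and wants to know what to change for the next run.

An EDTA stop and washing do not guarantee that nuclei are free of Tn5 or loose adapters. Magnesium in the droplet probably reactivates the enzyme just as lysis exposes more DNA, while the adapters prime unwanted products. Higher magnesium and longer reverse transcription therefore improve RNA recovery while reducing the ATAC fraction of reads in peaks (FRiP). Dropping to 2 mM would sacrifice transcripts, so suppress the carryover instead.

1. Stay at 4 mM MgCl₂. All concentrations here are final in the droplet. Retitrate magnesium if you alter the nucleotides, which bind it.
2. Make the essential change before encapsulation by adding two reagents to the master mix. Use 1 µM decoy DNA, a duplex your primers cannot amplify, to occupy Tn5. Use 0.5 µM oligonucleotide complementary to the Tn5 adapter, with its 3′ end blocked against extension, to capture free adapters.
3. Reset reverse transcription to 42°C for 90 minutes, and judge later adjustments on both libraries. Fill the Tn5 gaps before the first denaturation.
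4. Divide one nuclei preparation among five conditions: 2 mM MgCl₂, 4 mM alone, 4 mM with decoy, 4 mM with blocker and 4 mM with both. At matched depth, look for FRiP close to the 2 mM control and RNA UMIs per nucleus like those at 4 mM alone.
5. Count and remove cross-modality reads using the constant sequence after the barcode. Around half a percent is attainable, with under 0.1% of ATAC fragments spanning splice junctions. Passing these checks does not rule out genomic background, so FRiP is still required.

The mechanism is largely inferred. This chemistry works on brain, but direct evidence for the rescue is limited to mouse fibroblasts, which makes step 4 worthwhile. Either additive may suffice, and using both is at least as good, without proven synergy. If your Tn5 load or primers differ, retitrate and confirm that the blocker leaves barcoding intact.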